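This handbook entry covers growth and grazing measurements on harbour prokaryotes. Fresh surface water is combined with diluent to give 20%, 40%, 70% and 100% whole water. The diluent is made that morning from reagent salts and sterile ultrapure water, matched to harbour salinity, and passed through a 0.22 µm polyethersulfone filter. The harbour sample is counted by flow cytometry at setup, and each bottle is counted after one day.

A hasty allowance for cells in the diluent would overstate the starting counts here and understate both rates. That allowance belongs to filtered natural coastal seawater, which commonly keeps about a tenth of its prokaryotes, especially the small ones. This diluent comes from salts and sterile water, so it has no marine community to carry through the membrane.

1. Calculate starting abundance as N₀ = N × D, where N is the harbour count and D is the whole-water fraction. The harbour water supplies all the cells, so ordinary proportions apply.

2. Run the usual stained reagent blank, because salts and stain can contribute background events.

3. Calculate net growth as ln(Nₜ/N₀)/t, where Nₜ is the final count and t is one day. This puts all bottles on the same per-cell basis.

4. Fit a line to net growth against D, since D represents relative grazer abundance. Report the intercept as growth and the negative of the slope as grazing.

5. Record the diluent's source, because switching to filtered harbour water would change step 1.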